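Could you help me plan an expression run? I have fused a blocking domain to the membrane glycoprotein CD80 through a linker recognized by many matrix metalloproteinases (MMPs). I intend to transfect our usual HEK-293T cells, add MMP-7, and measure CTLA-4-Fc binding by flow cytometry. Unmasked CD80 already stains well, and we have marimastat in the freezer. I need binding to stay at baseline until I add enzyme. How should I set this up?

Your most important choice is the host. HEK-293T carries its own MMP-2, -11, -15, -16 and -17, and could expose nearly all your CD80 before harvest. Marimastat is unlikely to get you to baseline, whereas deleting all five genes can.

1. Make a matching construct with a 3C protease linker of the same length. Binding without enzyme in the MMP version alone points to host cleavage. Binding in both calls for a better mask.
2. Request a five-gene knockout, or budget several weeks to electroporate Cas9 with three guides per gene, sort single cells and sequence each locus.
3. Verify normal production of unmasked CD80.
4. Transfect at about 70% confluence, move to Opti-MEM after 24 hours, and collect at 48 hours.
5. Correct binding for expression, then compute (undigested − mock)/(unmasked − mock). Aim for the 3C value, with MMP-7 restoring roughly unmasked binding.

Labs have had mixed results and the evidence is narrow, so measure this leak in your parental cells first. If it is acceptable, you can keep them.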